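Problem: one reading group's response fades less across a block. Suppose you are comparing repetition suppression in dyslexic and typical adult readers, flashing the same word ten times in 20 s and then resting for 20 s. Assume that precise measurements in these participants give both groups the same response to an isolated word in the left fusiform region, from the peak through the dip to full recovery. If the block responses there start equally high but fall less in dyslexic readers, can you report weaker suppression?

Diagnosis: A smaller decline can mislead when groups differ in the undershoot that follows each stimulus. In a linear model, those negative tails pile up beneath later responses while mostly sparing the first peak. The group with shallower tails then holds a higher plateau without any difference in adaptation. That is the situation in which you would try comparing subgroups matched on their post-block dip.

Here, the response to an isolated word is the same in both groups, dip included, in the very region you are analyzing. Both groups also see the same stimulus train. Adding identical responses at identical times gives identical block curves, so linear summation cannot generate your gap.

Action: Run the ordinary analysis. For each reader, subtract the mean percent signal change at 12–20 s after block onset from that at 4–6 s. Compare this decline between groups, give its confidence interval, and show the timecourses through the rest period. You need neither matched subgroups nor further scans. If the interval supports a smaller decline in dyslexic readers, report it as evidence of weaker repetition suppression.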